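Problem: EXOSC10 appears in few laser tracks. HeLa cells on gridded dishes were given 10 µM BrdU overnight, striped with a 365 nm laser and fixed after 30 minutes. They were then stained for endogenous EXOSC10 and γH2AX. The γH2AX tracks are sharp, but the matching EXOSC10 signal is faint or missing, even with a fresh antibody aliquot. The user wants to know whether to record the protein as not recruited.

Recording "not recruited" now risks a false negative. EXOSC10 is concentrated in nucleoli, which dominate the image and probably leave little protein free to reach the damage.

Remedy: Repeat with 40 nM actinomycin D added one hour before irradiation (2 µL of 40 µM stock per 2 mL), and keep it in any replacement imaging medium. This preferentially inhibits RNA polymerase I and releases EXOSC10 into the nucleoplasm, making stripes prominent. Do not raise the dose to chase a stronger signal. Recruitment appears to need polymerase II, which micromolar doses also inhibit.

Fix at 30 minutes and score the percentage of γH2AX tracks containing EXOSC10, using 20–30 cells per preparation across three experiments.

Checks: In unirradiated cells, confirm that the drug dims nucleoli and brightens the nucleoplasm. Check their γH2AX background too, because actinomycin D intercalates into DNA. The benefit is only known qualitatively, so irradiate a drug-free dish to judge it yourself. Stripe intensity and timing may differ from those in untreated cells, and the pretreatment should be left out of repair assays.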